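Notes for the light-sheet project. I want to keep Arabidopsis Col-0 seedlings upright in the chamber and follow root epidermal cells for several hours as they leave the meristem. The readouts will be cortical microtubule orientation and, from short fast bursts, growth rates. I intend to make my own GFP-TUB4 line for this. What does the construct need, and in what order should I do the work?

My first instinct is to put wild-type TUB4 under its own promoter and pick lines by their cotyledons. That would give me good shoot arrays and a cytosolic glow in the roots. The pattern recurs in independent lines, so screening more is no answer, and a light sheet cannot resolve filaments that the fusion hasn't entered.

The change that matters is replacing Thr166 with alanine. T166A labels root microtubules strongly, and my setup fits where it is known to work: Columbia, an N-terminal tag on TUB4, and the endogenous tubulins still present.

First, I'll introduce T166A into the full-length cDNA and confirm it by sequencing. I won't bother with aspartate, since T166D doesn't improve labelling.

Second, I'll put it in pGWB6 for the N-terminal GFP, swapping the 35S promoter for the 1535 bp upstream of the TUB4 start codon. Leaving 35S in would save some cloning, but GFP-TUB4 driven that way can suppress seedling growth and survival.

Third, I'll transform Col-0 with this and with a matching wild-type fusion, then image the two side by side in the epidermal cells I mean to track. I expect bright filaments from T166A, possibly over some background. If a line disappoints, I'll stain sibling roots with anti-tubulin antibody. Intact arrays with diffuse GFP would point to poor incorporation, while hardly any GFP would send me to look at expression.

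Fourth, I'll compare root elongation and twisting with untransformed Col-0. The plants should look normal, but I could miss a small effect by eye.

Fifth, I'll check the dynamics against an independent microtubule marker, under the same chamber conditions, before I quote any rates.

I'll order the T166A primers now and book the long imaging sessions for the lines that pass.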